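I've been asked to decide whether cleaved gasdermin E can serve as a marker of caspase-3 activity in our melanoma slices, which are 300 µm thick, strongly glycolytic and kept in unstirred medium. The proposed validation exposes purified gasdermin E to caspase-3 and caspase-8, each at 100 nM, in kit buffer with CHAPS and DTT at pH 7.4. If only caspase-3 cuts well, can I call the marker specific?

That claim would rest on the loser of a contest held in a single solution. But losing can just mean being further from one's preferred conditions. I remember that the photocatalyst deazaflavin looks second-rate in the DMSO used to dissolve its iridium rivals, because it attacks that solvent and decays faster. In water, where it is actually needed, it works well.

For me the gap between test and use is acidity. Glycolytic tissue in still medium may accumulate lactic acid, and the kit would tell me nothing about cutting under those conditions. I could end up reporting caspase-8 activity as caspase-3.

The risk is concrete, even if the evidence is narrow and has no mechanism behind it. Caspase-8 cuts gasdermin E feebly in standard buffer, markedly better at pH 6.5, and apparently without needing caspase-3 in acidified cells. Both cut at Asp270, so no antibody could distinguish their products.

I'll test both at pH 7.4, 7.0 and 6.5 on 2 µM substrate, with enzyme-free tubes, comparing the fraction cleaved on one gel. I'll also measure pH inside the slices' cells, and see whether the fragment survives depletion of each caspase before approving the marker.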